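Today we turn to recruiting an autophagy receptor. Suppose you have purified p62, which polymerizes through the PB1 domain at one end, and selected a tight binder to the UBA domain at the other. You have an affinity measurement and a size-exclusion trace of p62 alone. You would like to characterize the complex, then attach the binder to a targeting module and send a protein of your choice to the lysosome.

First find out whether the polymer survives. A distant epitope seems safe, yet a UBA nanobody can disrupt p62 oligomers while PB1 remains intact. The complex then elutes later, despite the extra mass.

Mark your column with wild-type p62 and the assembly-defective K7A/D69A mutant, since globular standards mislead for disordered proteins. Run binder alone, then titrate it to a saturating excess over p62 subunits. Collect the whole run, watching especially at and just ahead of the mutant. Use gels to show that p62 missing from the void returns at full length, and count large particles by negative-stain microscopy. Matching the mutant does not prove that you have monomers.

Why does this matter for degradation? Capture requires many LC3-interacting motifs close together. If the receptor cannot cluster them, the cargo must. A disruptive binder may therefore clear mitochondria yet spare a soluble protein. Compare soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss, with a direct p62 fusion as your positive control. The evidence concerns one nanobody, and the necessary cargo density is unknown, so test every binder.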